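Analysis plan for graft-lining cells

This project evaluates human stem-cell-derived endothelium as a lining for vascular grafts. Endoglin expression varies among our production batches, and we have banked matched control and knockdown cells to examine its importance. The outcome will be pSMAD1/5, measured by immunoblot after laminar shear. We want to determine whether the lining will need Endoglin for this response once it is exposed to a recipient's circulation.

The primary contrasts will be knockdown versus control in unstarved cultures kept in 20% serum, estimated separately at 30 minutes and 24 hours alongside medium-matched static samples. Time points will not be pooled, since an unchanged early signal can give way to an elevated one. Starved cultures in 0.2% serum will be secondary, because their shortage of BMP9/10 can create an Endoglin dependence that a blood-perfused graft would lack. We will infer a requirement only from impairment in 20% serum. These expectations derive from limited HUVEC evidence, so all tests will be two-sided.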